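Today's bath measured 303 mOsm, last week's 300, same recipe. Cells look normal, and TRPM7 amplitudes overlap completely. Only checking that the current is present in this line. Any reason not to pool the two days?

No, go ahead and pool them. A 3 mOsm difference is 1%, about the repeatability of a typical osmometer and too small to matter for showing that TRPM7 is present. Keep the recording date with each cell, and report current density with the number of cells and days.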